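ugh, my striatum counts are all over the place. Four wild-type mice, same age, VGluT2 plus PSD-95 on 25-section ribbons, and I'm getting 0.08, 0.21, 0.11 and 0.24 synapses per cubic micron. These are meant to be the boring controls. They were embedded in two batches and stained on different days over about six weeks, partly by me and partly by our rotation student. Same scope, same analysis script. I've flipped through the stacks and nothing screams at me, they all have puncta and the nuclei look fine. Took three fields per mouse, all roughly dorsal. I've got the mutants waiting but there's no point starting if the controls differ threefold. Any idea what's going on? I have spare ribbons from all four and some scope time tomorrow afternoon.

My bet is staining day, followed by embedding batch. Your counts form two pairs, 0.08 and 0.11 against 0.21 and 0.24, so check whether that split follows date, person or batch.

Stain spares from all four tonight with one antibody mix, then image tomorrow at identical settings. Take six or more fields each at matched positions, since VGluT2 input varies across the striatum, and mask fiber bundles out of the volume.

If the counts converge, it was staining or sampling, so run controls and mutants together from now on. If they still split by embedding batch, balance genotypes within batches and compare within each.

Meanwhile, compare each channel's punctum density and brightness in the old stacks. A fixed threshold can lose dim puncta that look fine on an autoscaled display. Check the dilutions you each used too, since a much more dilute primary can miss many synapses and still look just as specific.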